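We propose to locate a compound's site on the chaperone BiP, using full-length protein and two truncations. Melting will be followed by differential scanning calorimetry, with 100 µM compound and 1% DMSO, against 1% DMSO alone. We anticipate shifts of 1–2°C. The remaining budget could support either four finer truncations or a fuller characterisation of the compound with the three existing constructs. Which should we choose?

Most reviewers would worry about the compound disturbing a reporter dye, but calorimetry uses none. My concern is that a slight response to abundant additive is judged only against its absence. Such designs award the specific agent whatever a nondescript substitute would also achieve. In fly experiments that use red light to switch on chosen neurons, animals with no neurons targeted can favour the light anyway. Nobody knows why, but ignoring it gives neutral neurons an apparent appeal.

Here the unmeasured background is what an unrelated molecule does to each construct. Finer truncations might only trace a broadly sticky surface, probably a hydrophobic one, and you would spend the budget calling it a pocket.

Take the second option. With the related protein Hsp70, detergent can cause a shift of this size that is lost on deleting a domain, so that pattern cannot establish a site. Evidence from other laboratories is mixed, and for BiP it remains a suspicion. Scan every construct with 100 µM CHAPS in the same buffer and DMSO, noting how far the melting temperature rises or falls. Then run surface plasmon resonance with twofold dilutions from about 200 µM, solubility permitting, and a known ligand. Before assigning a domain, require a plateau no higher than the immobilised protein response multiplied by the compound-to-protein molecular weight ratio.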